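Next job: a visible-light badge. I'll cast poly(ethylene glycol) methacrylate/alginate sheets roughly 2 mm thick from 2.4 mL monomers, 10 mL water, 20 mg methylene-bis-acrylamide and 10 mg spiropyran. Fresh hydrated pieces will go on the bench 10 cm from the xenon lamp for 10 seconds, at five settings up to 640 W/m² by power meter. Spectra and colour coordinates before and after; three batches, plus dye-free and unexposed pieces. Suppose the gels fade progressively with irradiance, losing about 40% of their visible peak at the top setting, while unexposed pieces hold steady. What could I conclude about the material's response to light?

The visible peak reports the open, coloured merocyanine form of the dye, which a polar, hydrated gel can stabilise in the dark. Visible light closes it to colourless spiropyran, so fading is chemically expected. Without a light response, exposed pieces should match unexposed ones unless the lamp changed them in some other way.

Heating or drying could shift the dye equilibrium or alter scattering. However, the highest exposure delivers only 0.64 J/cm², while a 2 mm wet sheet needs roughly 0.8 J/cm² to warm by one degree. Even total absorption would warm it by less than a degree or evaporate about 0.1% of its water, far too little to explain a 40% loss. Exposed dye-free pieces would also reveal changes in the matrix.

Irreversible bleaching would remove the same peak. The dose supplies at most roughly 3 μmol of visible photons per cm² against about 0.5 μmol of dye, only part of which is coloured. That is enough for reasonably efficient ring closure, but photodegradation is normally far too inefficient to compete in ten seconds.

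The material would therefore show a real, graded fading response to light, most likely negative photochromism through merocyanine ring closure, making it a promising badge. The calibration applies to fresh hydrated pieces, this lamp spectrum and ten-second exposures. Recovery in darkness would confirm reversibility, a UV-blocking filter would isolate the visible response, and equal doses delivered over different times would show whether it measures cumulative exposure.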